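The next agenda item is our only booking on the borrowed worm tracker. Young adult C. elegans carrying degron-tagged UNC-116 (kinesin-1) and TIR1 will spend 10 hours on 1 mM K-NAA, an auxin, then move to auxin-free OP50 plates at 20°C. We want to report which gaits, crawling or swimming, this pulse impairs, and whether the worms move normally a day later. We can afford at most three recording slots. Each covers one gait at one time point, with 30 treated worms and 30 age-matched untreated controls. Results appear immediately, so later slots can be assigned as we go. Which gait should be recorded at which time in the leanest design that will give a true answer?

Two gaits at two times make four recordings, and we have three, so the order matters. The tempting plan is to test both gaits as the worms leave auxin and follow up whichever is impaired. But that assumes the defect is already visible at ten hours. Removing kinesin stops deliveries, and synapses may run on existing supplies for a while. Washing out auxin does not restore the motor either, since it must be resynthesised and cargo redistributed. A gait could look normal at washout and fail the next day.

An early recording therefore never settles a gait, because either outcome leaves its later state unknown. A late defect answers both questions at once: the pulse impairs that gait, and it is not normal a day later. Only a normal late result needs an early partner, to separate recovery from no detected effect. We cannot let swimming stand in for crawling, since they make different demands on the motor system. Starting late does mean that any washout recording needs a second, staggered cohort, which costs plates but no slots.

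Our groups share age, genotype and any auxin-independent degradation, so normal must mean matching untreated worms of this strain. They differ in K-NAA exposure as well as kinesin loss, but our claim concerns the pulse itself, so that needs no additional slot. If both gaits prove normal late, one remaining slot cannot cover both, and we would test swimming as the more demanding behaviour.

Record crawling and swimming 24 hours after washout, and stop if both are impaired. Otherwise, use slot three at washout on a staggered cohort, testing the gait that was normal, or swimming if both were. In that last case, report early crawling as untested. Delayed impairment is a plausible risk rather than a certainty, but we can be confident this order establishes how they move a day later.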